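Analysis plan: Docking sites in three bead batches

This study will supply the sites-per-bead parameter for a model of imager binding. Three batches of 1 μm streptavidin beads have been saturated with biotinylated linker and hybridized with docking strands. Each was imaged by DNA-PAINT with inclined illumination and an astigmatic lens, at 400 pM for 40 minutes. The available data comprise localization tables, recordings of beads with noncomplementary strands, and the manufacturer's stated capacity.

We will estimate sites from binding events, because stated capacity may exceed the accessible number a thousandfold. We anticipate hundreds per bead, provisionally, as the evidence covers one product.

Consecutive localizations will be merged to give each whole bead's event count E. We will simulate E against site number N using the origami on-rate and our imager's off-rate, then invert that relation. With k_on = 10⁶ M⁻¹ s⁻¹, N should approximate E/0.96. Half-length movies should reproduce N, and noncomplementary beads should yield far fewer events. The model will use this distribution and the same on-rate.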